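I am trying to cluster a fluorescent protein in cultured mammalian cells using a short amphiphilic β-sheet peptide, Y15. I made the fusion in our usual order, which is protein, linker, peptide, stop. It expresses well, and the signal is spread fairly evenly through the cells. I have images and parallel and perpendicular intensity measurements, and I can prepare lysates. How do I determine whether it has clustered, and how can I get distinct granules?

Change the layout first. Y15 can assemble poorly at the extreme C-terminus, so your construct may understate what the tag can do.

1. Build start, Y15, short glycine linker, protein, stop as your default. Also build start, protein, linker, Y15, HA, stop. Keep all fifteen tag residues, because shorter versions assemble less readily.

2. Compare both with your original at matched expression. The placement rule has thin support and no known mechanism. Other tails may not replace HA, and other classes of tag may behave differently.

3. Include untransfected cells, untagged protein and a fusion with a central proline substitution that disrupts the tag's β-strand.

4. Subtract untransfected-cell background from each polarization channel. Calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where I∥ and I⊥ are the parallel and perpendicular intensities and G corrects detector bias. Energy transfer within clusters lowers this anisotropy. With superfolder GFP, expect it to fall by about half.

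5. Read the images together with r. A diffuse signal with unchanged r suggests failed assembly, so revisit tag position and expression. A diffuse signal with low r suggests clusters below the resolution limit. Puncta appear to need the cargo's own oligomerization, so images alone could make you discard a working monomeric fusion.

6. Confirm by pelleting lysates or co-precipitating two differently labeled fusions. For well-assembled superfolder GFP, expect somewhat over half to pellet while controls remain mostly soluble.

7. For distinct granules, use a tagged tetramer, such as tetrameric Azami-Green, as a scaffold and co-express tagged monomeric clients. If you use superfolder GFP, expect mainly nuclear granules, and add a nuclear export signal if you need them in the cytosol.

These assemblies are solid-like and barely recover after photobleaching, so choose another system if you need a reversible reporter or a model of liquid condensates.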